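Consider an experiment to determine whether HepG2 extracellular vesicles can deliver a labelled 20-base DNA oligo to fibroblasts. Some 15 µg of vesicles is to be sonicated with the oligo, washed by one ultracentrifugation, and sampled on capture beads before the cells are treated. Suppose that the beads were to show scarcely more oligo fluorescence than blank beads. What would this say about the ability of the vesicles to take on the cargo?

Such a result would say very little about loading. In HepG2 preparations of this size, one ultracentrifugation eliminates nearly all vesicle-associated oligo signal, whether loading was by sonication or freeze-thaw. A sample examined only afterwards looks the same as one in which the oligo never associated. Possible explanations include poor recovery of vesicles and detachment of weakly bound oligo.

The informative comparison is between equal spun and unspun portions of one loaded preparation. Both are captured on beads, beside an oligo-only control, and measured for oligo and a marker such as CD63. They must be diluted equally until marker intensity reflects vesicle amount. Loss of both signals indicates that vesicles are being lost or poorly captured, and a larger preparation is the first thing to try. Loss of oligo alone indicates leaking or loosely bound cargo.

The delivery question can be answered without purification. Unless the signal has been shown to survive cleanup, add the complete loading mixture to the fibroblasts and measure uptake against free oligo at the same final concentration.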